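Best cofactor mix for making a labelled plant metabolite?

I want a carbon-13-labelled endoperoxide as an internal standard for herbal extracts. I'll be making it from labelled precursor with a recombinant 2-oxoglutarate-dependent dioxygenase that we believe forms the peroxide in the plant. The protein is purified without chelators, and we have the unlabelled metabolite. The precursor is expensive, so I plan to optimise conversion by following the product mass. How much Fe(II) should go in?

Most people would reach for 100 µM FeSO₄ and maximise the product ion. With the fungal enzyme NvfI, that recipe gives an isomer of identical mass in place of the endoperoxide, and yours might follow suit. You needn't settle how iron does this to act on it: unsupplemented NvfI has enough metal and makes mostly the right compound. Start with none added, run a 100 µM comparison on unlabelled precursor, and check retention times against your plant metabolite. Commit the labelled material without extra iron unless both products match.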